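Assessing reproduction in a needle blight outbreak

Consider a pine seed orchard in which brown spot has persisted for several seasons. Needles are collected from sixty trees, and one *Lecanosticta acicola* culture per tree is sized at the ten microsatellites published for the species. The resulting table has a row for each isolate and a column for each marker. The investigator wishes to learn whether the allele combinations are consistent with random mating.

The number of columns can exceed the number of loci, so analysis begins with marker positions. These are found by aligning primers or flanking sequences to an assembly. For this species, the reference shows that MD1 encloses MD11 and that MD6 and MD10 overlap, giving a maximum of eight independent loci.

The standardized index of association is r̄d = Σcov(j,k) / Σ√(var(j) × var(k)), where the sums run over locus pairs and the terms describe distances between isolates at each locus. Overlapping markers contribute positive covariance even in a randomly mating population. Analyzing all ten thus favors a false finding of clonality, with or without clone correction.

Retain the more reliably scored member of each pair, breaking ties by completeness and then diversity. Define genotypes from the reduced panel, confirm that their accumulation curve reaches a plateau, and only then clone-correct. Apply poppr's `ia` with 999 permutations to both datasets, basing the inference on the corrected one.

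The actual inflation has not been measured for this panel. To assess it locally, repeat the analysis with the opposite members and with all ten markers. Rejection confined to the ten-marker set indicates redundancy.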